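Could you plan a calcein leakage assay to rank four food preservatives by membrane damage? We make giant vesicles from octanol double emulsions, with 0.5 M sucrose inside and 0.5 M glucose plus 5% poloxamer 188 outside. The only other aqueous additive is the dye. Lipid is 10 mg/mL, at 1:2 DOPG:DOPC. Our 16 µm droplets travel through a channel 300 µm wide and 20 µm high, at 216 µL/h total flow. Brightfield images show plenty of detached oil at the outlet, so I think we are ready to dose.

What stands out is 5% poloxamer with no glycerol. That combination can rupture vesicles as the octanol separates, and rupture also leaves detached oil. Your images therefore do not establish that you have anything to dose. Labs report everything from almost complete loss to reliably intact vesicles, and the reason is unknown.

1. Test a small batch first. Add a fluorescent membrane label and count intact vesicles holding calcein. If they are plentiful and free of oil caps, keep your recipe and go to step 6.

2. If you find free oil, bright background and few vesicles, lower poloxamer to 0.1% w/v (1 mg/mL) outside and use 0.02% inside. Keep the sugars and recount. This is a working point, not a proven optimum.

3. If vesicles survive but keep their caps, confine and slow them. These stalling remedies come from one setup, so verify each change. Your diameter-to-height ratio is 0.8, and a 13 µm height would bring it to the target of about 1.2. Mean speed is total flow divided by cross-section, currently 10 mm/s. Aim for 1 mm/s, which means about 47 µL/h in a channel 1 mm wide and 13 µm high. A 30 mm length allows 30 seconds for separation.

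4. For persistent caps, also raise lipid to 25 mg/mL at 2:1 DOPG:DOPC. Keeping your present ratio would take roughly 35 mg/mL.

5. If oil still clings, spin at 2,000 × g for one minute. Expect a wider size spread, and avoid harder spins, which fragment vesicles.

6. Confirm single bilayers by checking that α-hemolysin releases calcein while an untreated sample retains it.

7. Fix one formulation for all four preservatives, since surfactant and lipid charge can affect leakage. Dose cap-free vesicles at matched pH and osmolarity, correct against vehicle controls, and rank dye loss across independent batches.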